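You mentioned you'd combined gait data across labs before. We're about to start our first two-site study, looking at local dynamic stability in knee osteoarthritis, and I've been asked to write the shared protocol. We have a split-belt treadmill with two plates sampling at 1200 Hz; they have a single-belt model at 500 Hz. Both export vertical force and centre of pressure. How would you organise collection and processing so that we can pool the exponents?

I'd make both sites' data look as though they came from the same single-plate treadmill, then process all the raw files centrally with one script. Exponents depend so strongly on processing that separately calculated values are rarely comparable.

For collection, standardise eligibility, footwear and instructions, and record pain on the day. Allow six minutes of familiarisation and a rest, then record two four-minute trials without handrails, one at a common speed your patients can manage, perhaps 0.8 to 1.0 m/s, and one at preferred speed. Name one as primary. Zero the plates before each trial, verify belt speeds, and export at native rates with software filtering off. Recruit patients and any controls at both sites, or group and site effects will be inseparable.

Transform your two plates into one coordinate system, sum the vertical forces, and calculate the force-weighted average centre of pressure, ignoring a plate when it is unloaded. Apply the same zero-lag low-pass filter at both sites, say 20 Hz, and resample to a common rate. Detect strides from the combined signal using the same algorithm, then normalise 150 consecutive strides to 15,000 points as one block.

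I'd use side-to-side centre of pressure as the primary signal, with Rosenstein's method. Choose one delay and dimension per signal from pooled pilot data, typically 10 to 25 samples and five or six dimensions, and exclude neighbours within one stride in time.

The divergence curve's rapid rise can last under a stride for vertical force, about two strides side-to-side and longer front-to-back, so one window may not suit them all. Patients may differ, so plot both sites' pilot curves until they level off, then fix one fitting rule. One option is 10% to 90% of the rise from starting value to maximum, unless a long, slow climb dominates. Also report the conventional half-stride fit for comparison with published values.

Before recruiting, have five to ten people walk at both sites. People tend to step wider on split belts, which processing cannot undo, so record step width too. Also record a static weight on each treadmill with the motor running, since differing noise can shift the exponents.

Include site in the statistical model. If the sites disagree by more than a simple offset, estimate effects within each and combine them by meta-analysis. Identical lower-back accelerometers at both sites would provide inexpensive backup data.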